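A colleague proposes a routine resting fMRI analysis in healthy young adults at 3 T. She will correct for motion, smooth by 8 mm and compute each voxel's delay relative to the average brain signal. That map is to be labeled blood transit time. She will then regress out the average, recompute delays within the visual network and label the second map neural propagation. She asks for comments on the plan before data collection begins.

**Review**

Neither label follows from these measurements. Each region converts neural activity into BOLD through a vascular response that lasts seconds and has its own timing. When the whole visual cortex of a healthy adult is stimulated at once, the resulting lag pattern resembles the resting one. Much of the first map's visual pattern can therefore arise without a traveling trigger. Whether response timing outweighs blood transport at rest remains unsettled, as both may follow the same anatomy.

The second label is unsafe either way. Within-network lags modestly track global-signal lags, so she cannot assume that regression leaves only neural timing.

The main revision is to add a synchronous task. Results differ among laboratories, which is why the comparison should come from her own participants.

1. Prepare the resting series by detrending, filtering to 0.01–0.1 Hz and upsampling to 0.18 s.
2. Find each voxel's peak cross-correlation with the gray matter mean within ±5.8 s. Keeping peaks with r > 0.3 is a workable start.
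3. Acquire a run with a wide-field checkerboard reversing at 6 Hz, in ten cycles of 6 s on and 24 s off.
4. Define the activated region at familywise p < 0.001 with clusters over 10 voxels, and map task lags against its mean time course.
5. Subtract each map's mean within that region and correlate the two. Compare lag sizes as well, since maps can correlate strongly while one spans far longer delays.

Transport or neural timing deserves consideration where the patterns diverge or resting lags are much larger. A visual task does not test nonvisual cortex, where she should assume that response timing could contribute by an unknown amount.

She should expect similar visual maps, correlating at about 0.6 and agreeing less at the edges. I recommend booking the extra five minutes, relabeling both outputs as BOLD lag maps, and naming response timing as a plausible main explanation wherever pattern and size match the task.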